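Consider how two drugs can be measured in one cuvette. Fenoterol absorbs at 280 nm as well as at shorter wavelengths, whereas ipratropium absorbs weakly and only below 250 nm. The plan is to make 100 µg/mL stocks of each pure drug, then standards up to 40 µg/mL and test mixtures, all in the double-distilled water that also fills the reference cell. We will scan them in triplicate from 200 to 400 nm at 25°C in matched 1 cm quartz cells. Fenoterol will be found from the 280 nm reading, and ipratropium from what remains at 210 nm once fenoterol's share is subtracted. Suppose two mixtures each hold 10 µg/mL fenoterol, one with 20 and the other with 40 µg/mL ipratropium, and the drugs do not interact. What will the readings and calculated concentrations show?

From weighing to scanning, each molecule sits in near-neutral or slightly acidic water at room temperature and briefly meets a weak ultraviolet beam. Fenoterol can oxidise and ipratropium's ester can hydrolyse, but both reactions are favoured by alkali and are slow under these conditions. With freshly made solutions, neither drug should change appreciably during a session.

Water impurities could matter at 210 nm, where many substances absorb. Here, however, the same water makes the standards and mixtures and fills the reference cell, so its absorbance cancels. A 5% error in the lower ipratropium result would require a mismatch of roughly 0.02 absorbance units, which a shared supply is unlikely to produce.

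The subtraction also requires a linear response. Rough estimates put the mixtures at about 1 to 1.5 absorbance units at 210 nm, within the range of a sound instrument. The highest fenoterol standards may approach 2 or more, so any that visibly curve should be left out of that calibration.

The two mixtures should therefore give the same 280 nm reading, roughly 0.1, and both should return 10 µg/mL fenoterol. At 210 nm, the mixture with more ipratropium will read higher, but less than twice as high, because both contain the same fenoterol contribution. Once that is subtracted, the remainders will stand in a 1:2 ratio and yield about 20 and 40 µg/mL ipratropium, with only ordinary measurement scatter.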